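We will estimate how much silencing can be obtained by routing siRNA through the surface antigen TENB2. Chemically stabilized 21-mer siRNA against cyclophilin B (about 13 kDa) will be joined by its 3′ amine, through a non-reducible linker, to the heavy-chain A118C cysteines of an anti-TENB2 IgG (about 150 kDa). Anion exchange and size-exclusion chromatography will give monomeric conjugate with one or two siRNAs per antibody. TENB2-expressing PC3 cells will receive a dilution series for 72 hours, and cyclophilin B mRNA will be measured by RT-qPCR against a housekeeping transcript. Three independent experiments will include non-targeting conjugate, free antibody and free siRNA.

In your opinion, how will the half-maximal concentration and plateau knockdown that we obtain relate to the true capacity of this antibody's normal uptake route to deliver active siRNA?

Let's start with what the qPCR sees: cyclophilin B mRNA relative to a housekeeping transcript, averaged over the cells. A specific fall requires guide strand to reach the cytosol and load into Argonaute. If the TENB2 route delivered nothing active, we would see an essentially flat curve, however much conjugate entered endosomes.

Could something else produce a fall? Antibody signalling or toxicity would show up with free antibody or non-targeting conjugate, and uptake of RNA alone would show up with free siRNA. Aggregates could enter by another route, but we have purified monomer. Nonspecific uptake of intact conjugate remains possible at the highest doses, though it is unlikely to explain saturable silencing at low concentrations where free siRNA does nothing.

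Could we be hiding real delivery because the RNA weakens binding? Each duplex brings about forty negative charges, so the thought is reasonable. But A118C sits at the start of the CH1 domain, away from the antigen-binding loops, and we attach only one or two duplexes. Physiological salt screens their charge over about a nanometre. We would need a severalfold affinity loss to shift the curve meaningfully, and a much larger one to prevent saturation at the top doses. Neither is likely with this geometry, particularly with bivalent binding.

Finally, does the non-reducible linker trap the RNA? With the usual attachment through the passenger strand, the guide can separate, and lysosomal digestion of the antibody also frees the duplex. Escape across the endosomal membrane is the likelier bottleneck, and that is part of the capacity we want to measure.

So we should expect both numbers to reflect fairly what this route delivers with this siRNA in these cells over 72 hours. The likeliest result is a half-maximal concentration roughly in the nanomolar to tens of nanomolar range, with a partial plateau set by receptor abundance, trafficking and inefficient escape.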